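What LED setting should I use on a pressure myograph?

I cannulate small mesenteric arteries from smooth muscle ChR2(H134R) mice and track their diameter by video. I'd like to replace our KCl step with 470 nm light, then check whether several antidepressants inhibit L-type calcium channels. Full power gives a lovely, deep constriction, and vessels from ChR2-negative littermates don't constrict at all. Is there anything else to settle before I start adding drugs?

The narrowing you see can draw on two calcium supplies. Under dim light, ChR2 depolarizes the muscle and native L-type channels let calcium in. Under bright light, enough apparently enters through ChR2 itself to constrict the artery almost fully with those channels blocked. At full power, you could therefore miss a real inhibitor. ChR2 also passes protons, so prolonged bright light makes the cells more alkaline. Your littermates cannot reveal either effect, since both require ChR2.

Let a known blocker choose your setting:

1. Measure irradiance where the vessel sits. Get steady output down to 0.01 mW/mm², using neutral density filters if needed.
2. At constant pressure, apply intensities from about 0.01 to 7 mW/mm², closely spaced below 0.2. Allow about seven minutes of continuous light for each plateau. Define constriction C as the preceding dark diameter minus the lit diameter.
3. Repeat in 1 µM nifedipine, checking that it nearly eliminates KCl constriction. Take new dark baselines, because nifedipine also reduces myogenic tone.
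4. Fit each series to C = Cmax/[1 + (EL50/I)^s], with I the intensity, EL50 its half-maximal value, and s the slope.
5. Compute 1 − C(nifedipine)/C(control). Find the highest intensity where it reaches about 0.95 and work below that, even though constriction is smaller. This choice matters most.
6. If your setting exceeds 0.1 mW/mm², first verify that intracellular pH stays stable.
7. Test the antidepressants on fresh vessels alongside nifedipine. Dim the LED further if much constriction survives nifedipine.

Check that your drugs tolerate blue light, and confirm hits with calcium current recordings, since other targets can also reduce constriction.

The bypass is inferred from pharmacology, and the guide values come from aortic tension in one mouse line. Mesenteric vessels may need roughly three times more light, so rely on your own pair of curves.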